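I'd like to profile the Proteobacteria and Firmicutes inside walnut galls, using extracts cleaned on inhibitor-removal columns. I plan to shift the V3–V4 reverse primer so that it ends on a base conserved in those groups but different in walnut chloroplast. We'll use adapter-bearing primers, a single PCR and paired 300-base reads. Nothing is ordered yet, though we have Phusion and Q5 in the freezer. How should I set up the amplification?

Most people would worry first about walnut phenolics, but your cleanup already addresses them.

I would concentrate on the fact that your specificity lives in one removable piece of the primer. To an error-checking enzyme, a mismatch you designed looks like any other, and it gets cut out. Both enzymes in your freezer check errors in this way. With a normally synthesised primer, either could resume copying chloroplast, giving you a handsome band that is mostly walnut. Different labs get different outcomes, so treat that as a risk to test in your tissue.

Ask the supplier for a phosphorothioate bond between the last two bases of the reverse primer. That prevents Phusion or Q5 from editing away the mismatch. If you prefer an unmodified primer, buy non-proofreading Taq. Start near 30 cycles with annealing at 58°C, adjusted for your enzyme, and gel-purify the product. Then sequence a few extracts alongside standard 341F/785R libraries, counting bacteria and each organelle separately. Look for almost no chloroplast, expect mitochondria to remain, and size the full run from your lowest bacterial fraction.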